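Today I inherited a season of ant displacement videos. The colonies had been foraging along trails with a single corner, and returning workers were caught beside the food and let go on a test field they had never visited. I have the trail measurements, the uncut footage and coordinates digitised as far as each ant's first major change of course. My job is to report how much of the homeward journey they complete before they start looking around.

An ant displaced from a cornered trail can turn onto the next leg's bearing with no pheromone or recognisable scenery to prompt it. These coordinates may therefore stop partway through homing. As they stand, I can only call each endpoint a reorientation.

My first task is to digitise the remaining footage. I will start a new segment at every change of more than 60° maintained over at least 20 cm, and take its heading from that spot. For second segments, then third, I will run a Rayleigh test, multiplying the number of ants by the squared mean resultant length. When a segment is directed, I will see whether its mean's 95% confidence interval fits the next leg, or instead the transposed bend, nest or release point. Search becomes a fair description once directions disperse, though too few ants could also look dispersed.

I mustn't screen tracks by whether they reach the corner, as a real switch can fall short by half or so. This behaviour is known from only a few colonies of one species, so I will check each of ours separately.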